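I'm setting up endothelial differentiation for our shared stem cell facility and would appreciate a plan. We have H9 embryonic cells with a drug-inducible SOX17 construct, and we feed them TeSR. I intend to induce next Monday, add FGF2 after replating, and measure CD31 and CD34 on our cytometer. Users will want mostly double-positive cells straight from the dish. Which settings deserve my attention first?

Postpone Monday's induction and change what you feed the stem cells. After several passages in E8, H9 cells come out about 90% CD31+CD34+ with this programming. Starting from TeSR gives poorer conversion, so refining only the later steps would shortchange your users. Three passages may be enough.

Once they are adapted, start at 10% confluence in Advanced DMEM/F12 supplemented with 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid. Renew it every day, with doxycycline at 1 μg/mL for the first three days and 5 μg/mL for the next two. On day 2, use Accutase to transfer the cells onto iMatrix-511 at 18,000 cells/cm² with 5 μM Y-27632. Begin 25 ng/mL FGF2 then and continue it to harvest, as even E8-grown cells depend on it for strong CD31.

Run both stains on days 5 and 8 and offer users the better harvest. Should purity be low, inspect SOX17 induction, replating and FGF2. Use Monday for the first passage into E8.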